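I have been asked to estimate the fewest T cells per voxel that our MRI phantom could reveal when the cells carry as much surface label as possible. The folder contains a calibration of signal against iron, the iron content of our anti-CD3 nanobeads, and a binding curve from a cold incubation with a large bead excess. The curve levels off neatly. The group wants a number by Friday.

The arithmetic is detectable iron divided by iron per cell, so everything rests on the load. Does this curve show full cells? It only shows that binding stopped in that suspension. If just a minority of beads bind well, they could be exhausted while the tube still looks full of beads. I could be missing half the load and doubling the detection limit.

I need to offer fresh beads until the count stops climbing. I will give a million cells in 100 µL of PBS/BSA 120,000 beads each for 30 minutes at 4°C, pellet at 300 × g for 10 minutes, remove the supernatant, and repeat. Parallel samples will get one to five rounds, then two washes and an iron assay.

Antigen-negative cells must go through every round to reveal accumulated sticking. Since the explanation is unproven and rounds also add dose and time, I will match both in one long incubation.

The final plateau goes into my estimate. If new beads add nothing, I can keep the folder's value.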